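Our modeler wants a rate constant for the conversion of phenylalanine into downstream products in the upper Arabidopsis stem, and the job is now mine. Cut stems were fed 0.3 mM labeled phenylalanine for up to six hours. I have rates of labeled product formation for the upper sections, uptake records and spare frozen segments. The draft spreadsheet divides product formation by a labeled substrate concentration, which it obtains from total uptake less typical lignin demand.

Measure free labeled phenylalanine in the spare upper segments and divide by that instead. I expect it to be about 20–30-fold below the level in the lowest 2 cm, where lignifying tissue apparently intercepts the supply. Even endogenous pools would give no warning.

The spreadsheet leaves untraced label in the free pool and ignores that feeding probably raises demand. Its denominator could be a hundredfold too large, making my rate constant a hundredfold too small. The gradient's time course is uncertain, so I'll assay each harvest before passing anything on.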